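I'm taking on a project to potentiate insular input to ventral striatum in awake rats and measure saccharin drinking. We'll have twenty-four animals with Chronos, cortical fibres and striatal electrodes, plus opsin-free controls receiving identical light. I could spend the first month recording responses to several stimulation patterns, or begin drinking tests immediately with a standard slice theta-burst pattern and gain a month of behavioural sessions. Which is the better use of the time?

Heating is the objection I expect to hear, but the identically illuminated controls already account for effects of light alone.

The larger gamble is that the quicker route treats a result from a reduced preparation as a property of the stimulus itself. An intact system may answer the same input differently, or not at all, and collecting more downstream data won't reveal which. If theta-burst leaves this input untouched, my extra month buys a very precise null, which I'd misread as showing that its strength is irrelevant to drinking.

I have grounds to wonder. Although slice protocols succeed in some awake experiments, labs' results diverge and the cause is unsettled. In mice, theta-burst and 5 Hz stimulation of orbitofrontal cortex can leave dorsomedial striatal responses close to controls, whereas 60 Hz sustained for minutes markedly depresses them. Rat insula may differ, but I can't assume that theta-burst works, or that a longer, faster train would potentiate more.

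I'll spend the month recording. In a subset of awake rats, I'll compare several patterns the cells can follow, theta-burst included, with time-matched sessions of test pulses only. Each recording gets 30 minutes before and after induction, starting with 15 ms pulses at 0.2 Hz. I'll bin amplitudes by minute as a percentage of baseline, average electrodes within rats, and put a confidence interval on the change beyond controls. Only a pattern that raises the response for the length of a drinking test goes forward.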